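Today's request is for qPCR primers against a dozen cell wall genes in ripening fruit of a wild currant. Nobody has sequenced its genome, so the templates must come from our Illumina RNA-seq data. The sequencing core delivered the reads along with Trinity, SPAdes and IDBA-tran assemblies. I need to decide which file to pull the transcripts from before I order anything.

Most people would grab the assembly with the best RSEM-EVAL score. But that score tracks completeness and forgives duplicates and misassemblies despite its size penalty, and primers spanning a false join would fail. TransRate forgives fragments instead and can reverse the ranking, so either alone largely preselects my answer. Reports vary, so I'll run both on identical reads and see. Then I'll compare proteins nearly covered by single contigs for full-length recovery, and duplicated BUSCOs for redundancy. Among adequately complete candidates, I'll weight TransRate more, and still inspect my targets for chimeras.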